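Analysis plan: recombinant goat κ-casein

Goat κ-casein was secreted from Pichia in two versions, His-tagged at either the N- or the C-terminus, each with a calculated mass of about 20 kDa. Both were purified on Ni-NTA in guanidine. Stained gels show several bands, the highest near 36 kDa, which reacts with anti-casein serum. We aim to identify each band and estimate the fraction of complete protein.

Scoring the top band as intact, glycosylated casein could greatly overstate that fraction. An O-mannosylated fragment can migrate this slowly, and it can reach the eluate without its tag despite the guanidine. Native histidine clusters are the suspected, but unverified, means of capture.

We will therefore assign bands as follows.

1. We will map basic residues, histidine clusters and likely glycosylated regions to predict tagless fragments.
2. Both versions will be blotted for tag and casein. Detection of only the C-terminal tag will suggest N-terminal loss.
3. Every major band, including the highest, will undergo Edman degradation as the deciding test of its start. Maximum polypeptide mass will be estimated as 110 Da times the number of residues from that start to the construct's end.
4. Glycans will be assessed by periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only control.
5. Purification will be repeated with protease inhibitors. An unchanged pattern will point to earlier cleavage.

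Assignments must explain the starts, blots, resin binding and small fragments. Only bands with both termini supported will count as complete.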